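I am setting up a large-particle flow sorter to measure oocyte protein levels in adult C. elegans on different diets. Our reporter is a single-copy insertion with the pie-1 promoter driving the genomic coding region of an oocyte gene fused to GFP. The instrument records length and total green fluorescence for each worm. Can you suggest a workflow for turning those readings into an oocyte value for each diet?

First establish which tissues contribute, because the sorter adds them all together. A germline promoter does not guarantee germline-only GFP. Your genomic fragment retains introns, and these may drive intestinal expression through GATA-factor sites. How often or how strongly this happens is unknown.

Scan both strands of the introns for those sites, remembering that short motifs often occur by chance. Whatever you find, put whole worms from each diet under a microscope and include a long exposure. Outline the intestine and calculate its mean intensity minus the mean from untagged worms of the same age and diet, imaged identically. Judge that difference against the variation among the untagged worms. If it stands out, appears only in the GFP channel and recurs in an independent insertion, it is probably reporter protein.

Subtracting untagged sorter readings removes autofluorescence but leaves intestinal GFP, so a gut response to diet could pass for an oocyte response. In that case, measure oocytes by microscopy, or build a cDNA reporter with synthetic introns and verify it before sorting.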